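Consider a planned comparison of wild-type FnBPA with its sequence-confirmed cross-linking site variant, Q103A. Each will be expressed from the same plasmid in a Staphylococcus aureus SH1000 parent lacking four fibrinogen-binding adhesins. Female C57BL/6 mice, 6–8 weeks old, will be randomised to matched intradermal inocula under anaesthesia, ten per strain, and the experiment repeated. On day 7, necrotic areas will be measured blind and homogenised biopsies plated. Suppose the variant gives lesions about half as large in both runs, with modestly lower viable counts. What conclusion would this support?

Let's write down what differs between the two groups. They share a parent, plasmid backbone, inoculum and mouse background, and the intended difference is one glutamine. We then ask whether anything else could have travelled with it.

Alpha-toxin is the obvious candidate, because it drives skin necrosis and its output would only cancel if both strains made similar amounts. A spontaneous agr mutation in one transformant could halve lesions, and repeating the experiment with the same stock would repeat the error. But we would need a substantial regulatory defect to have arisen by chance in that particular clone. Introducing near-identical plasmids into one parent doesn't usually do that, and Q103A has no evident route to altering toxin production. It is possible but unlikely, and comparing haemolysis on rabbit blood agar would be a cheap reassurance.

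Next we ask whether both strains carry comparable amounts of working FnBPA. Plasmid burden and loss should be similar with a single codon changed, and loss from both would tend to shrink the difference. Q103 lies in the flexible N1 region, outside the N2–N3 fibrinogen-binding trench and the fibronectin-binding repeats, so a large effect on folding, display or ordinary binding is also unlikely.

Now we put the two readouts together. Modestly lower counts alongside smaller lesions are what we would expect if covalent anchoring to fibrin helps bacteria persist and damage tissue. The lower burden may be part of how the mutation acts, so it doesn't undermine the comparison.

We can conclude that Q103 contributes to lesion severity, and more modestly to bacterial persistence, in this skin model, supporting a role for FnBPA cross-linking during infection. That conclusion applies to plasmid-expressed FnBPA in a strain lacking the other adhesins. Cross-linking in the tissue is inferred, and the effect could be smaller in a strain with its full set of adhesins.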